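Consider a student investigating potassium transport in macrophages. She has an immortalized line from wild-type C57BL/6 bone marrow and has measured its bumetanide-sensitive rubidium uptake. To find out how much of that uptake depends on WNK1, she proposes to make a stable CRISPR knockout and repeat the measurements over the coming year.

She should begin with macrophages lacking NLRP3, ASC or caspase-1. Losing WNK1 promotes ion loss and NLRP3 activation, so nulls in her present line would probably die before forming colonies. In a deficient line, roughly a fifth of clones may be null, although the evidence is limited and her own screen must confirm this. She should screen 30–40 by sequencing and immunoblotting, taking controls from the same parent. For experiments requiring the inflammasome, she should expand floxed Wnk1 CreERT2 cells, induce deletion and assay promptly without cloning.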